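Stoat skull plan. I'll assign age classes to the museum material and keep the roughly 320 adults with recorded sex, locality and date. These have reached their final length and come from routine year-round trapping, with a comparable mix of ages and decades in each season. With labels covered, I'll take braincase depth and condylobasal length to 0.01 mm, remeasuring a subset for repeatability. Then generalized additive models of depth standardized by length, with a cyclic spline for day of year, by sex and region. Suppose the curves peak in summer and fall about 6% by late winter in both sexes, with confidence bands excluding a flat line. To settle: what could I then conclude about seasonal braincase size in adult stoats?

Let's start with the ratio we're plotting, because it can fall either when depth shrinks or when length grows. Could winter skulls simply be longer? To get a 6% drop at constant depth, we'd need them about 6% longer, roughly 3 mm on a stoat skull. Our animals have finished growing, and we're fitting by sex and region, so we've removed the obvious sources of such a shift. Trapping might favour slightly larger animals in some months, but larger skulls also tend to be deeper, which cancels part of the effect. A bias that big in both sexes is unlikely, and plotting raw depth and length against date will show us which one moves.

Next, each skull gives us one date, so could we be seeing turnover of animals? Deep-skulled youngsters entering the summer sample would mimic a cycle, but we've kept only adults, with comparable ages and decades across seasons. That leaves selective death or capture by skull shape. If relative depth varies among individuals by a few percent, as a rough estimate, we'd need to shift the mean by a standard deviation or more, then restore it every summer without changing the age mix. That would take implausibly strong selection. Remodelling within individuals is simpler, and we know mammalian skulls can do it, as in Dehnel's phenomenon in shrews.

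So we could conclude that adult stoats of both sexes have a seasonal cycle in relative braincase depth, about 6% shallower in late winter than in summer, separate from juvenile growth. The likeliest explanation is reversible, Dehnel-like shrinkage and regrowth. We'd describe that individual change as an inference from population samples, which repeated imaging of live animals could confirm, and we'd keep the 6% attached to depth, since we haven't measured volume or brain mass.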